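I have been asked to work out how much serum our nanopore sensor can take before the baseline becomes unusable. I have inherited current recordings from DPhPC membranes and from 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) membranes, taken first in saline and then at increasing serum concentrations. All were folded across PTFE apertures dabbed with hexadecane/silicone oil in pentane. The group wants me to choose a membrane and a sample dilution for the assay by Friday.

Before I rank anything, I need to know whether both membranes started out sealed. DPhPC accepts that oil mixture, but the hybrid is reported to leak with it and to seal with hexadecane alone. I could end up blaming serum or polymer for current caused by the oil, and discard the more serum-tolerant membrane.

I will start with the stretches recorded without serum or pores, calculating G = [I(V) − I(0)]/V. Below about 0.1 nS is a reasonable seal, provided the capacitance rules out an oil plug.

Next I need a silicone-free chamber and film, since refolding would keep the old oil. I will apply 4% v/v hexadecane in pentane, wait two minutes, and repeat the serum series on well-sealed membranes of both kinds. My recommendation will come from those recordings.

The evidence is only qualitative and covers one short copolymer, so I will also make several independent membranes of each composition with each oil. If only the hybrids with silicone oil conduct excessively, I will attribute their poor starting seals to the pretreatment.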